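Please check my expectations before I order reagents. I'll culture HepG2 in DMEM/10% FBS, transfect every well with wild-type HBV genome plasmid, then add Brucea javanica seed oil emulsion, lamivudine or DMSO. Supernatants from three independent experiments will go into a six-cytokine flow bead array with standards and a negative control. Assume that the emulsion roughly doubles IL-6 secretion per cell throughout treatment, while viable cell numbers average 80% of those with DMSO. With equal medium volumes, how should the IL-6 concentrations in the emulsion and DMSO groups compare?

With equal volumes and collection times, IL-6 concentration follows secretion per cell multiplied by the average number of viable cells. Doubling the first and reducing the second to 80% gives 2 × 0.8, or 1.6. The question is whether any reagent or handling step distorts that ratio.

Plasmid DNA, transfection reagent and any accompanying endotoxin could alter cytokine secretion. However, every well is transfected before treatment, so this background is shared, and any interaction with the emulsion is already included in the assumed doubling. The same reasoning covers biological effects of DMSO and the emulsifier. These matter for explaining why secretion rises, but leave the arithmetic intact.

The emulsion also carries oil droplets and surfactant into the assay, where they might add scatter events or alter IL-6 recovery. Erasing the difference would require a selective loss of nearly 40%. That is unlikely, because IL-6 is water-soluble, the serum in both groups competes for plastic and droplet surfaces, and the beads are normally washed and identified by their own fluorescence. Bovine serum should contribute little signal to a human IL-6 assay.

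Finally, HepG2 cells secrete little IL-6, so diluting the supernatant could push readings towards the assay floor and obscure a real difference. This affects the choice of kit rather than the true concentration ratio. It favours undiluted samples and standards extending to low picograms per millilitre, with a high-sensitivity format if the baseline falls below that range.

The emulsion supernatants should contain roughly 1.6 times as much IL-6 per millilitre as the DMSO supernatants, an increase of about 60%. Dividing that ratio by the relative viable cell number of 0.8 should recover the twofold increase per cell.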